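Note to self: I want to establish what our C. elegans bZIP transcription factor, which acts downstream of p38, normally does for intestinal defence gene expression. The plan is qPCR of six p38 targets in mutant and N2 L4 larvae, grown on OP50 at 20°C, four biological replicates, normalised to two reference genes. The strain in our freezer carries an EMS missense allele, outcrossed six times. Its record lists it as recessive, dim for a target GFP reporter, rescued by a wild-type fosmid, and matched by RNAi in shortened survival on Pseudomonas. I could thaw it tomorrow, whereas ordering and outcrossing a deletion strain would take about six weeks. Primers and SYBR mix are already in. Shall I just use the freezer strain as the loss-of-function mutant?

The six outcrosses and the fosmid rescue make a background mutation an unlikely explanation, and four replicates with two reference genes are reasonable for substantial expression changes. OP50 is also fine, since p38 supports basal defence gene expression without a pathogen. What needs more thought is whether this allele removes the protein's function.

An intestinal nucleus in your mutant probably still contains a full-length factor with one residue changed. If it can bind DNA but no longer respond to p38, what does it do at a target promoter? Your description fits ATF-7, which represses its targets until PMK-1 phosphorylation switches it to activation. A protein stuck in the unswitched state would hold those genes down, whereas losing the protein would remove both repression and activation, and could leave basal expression much closer to normal. Your qPCR could then give a convincing drop that misrepresents what the factor normally does.

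Does the record exclude that? Recessiveness and rescue seem to, but wild-type protein could compete for sites or dimer partners and restore activation, especially from a multicopy array. The dim reporter fits either kind of allele. The RNAi match is the best evidence, but it concerns survival, and worms unable to induce their defences could die early whether the factor is absent or stuck repressing. Nothing listed shows that RNAi reproduces the dim reporter, which is the phenotype closest to your measurement.

So I wouldn't use it as your loss-of-function mutant yet. I can't tell that it is a locked repressor, but I'm confident the record leaves that open. Order the deletion now and base the conclusion on it. Meanwhile, thaw the freezer strain and feed it and wild type RNAi against the factor, alongside empty vector, reading the reporter or your six targets. If knockdown raises expression in the mutant, the missense protein is actively repressing, and you will know that well before the deletion is ready.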